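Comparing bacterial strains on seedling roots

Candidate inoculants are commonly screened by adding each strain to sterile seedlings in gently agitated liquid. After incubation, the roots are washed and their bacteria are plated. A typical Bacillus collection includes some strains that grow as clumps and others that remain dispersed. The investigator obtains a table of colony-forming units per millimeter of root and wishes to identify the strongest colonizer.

Each number in such a table arises from cells that first grew on the root and then stayed there through washing. Clumping strains can build a layer thicker than the root itself and lose most of it in handling. Washing until the clumps vanish deepens the undercount.

A fairer comparison limits washing to two slow dips for every strain, with photographs taken beforehand and afterward. It also measures spread, because detached clumps may found new biofilms.

Colonize two batches of six or more seedlings per strain for 48 hours, then dip them. Count one batch. Pair each plant in the other with a sterile seedling in uninoculated medium, shake gently for another 48 hours, and dip and count the partner root. Always break up clumps before plating.

Compare mean log counts per millimeter within each batch. When the orders disagree and photographs reveal major losses, spread deserves greater weight, although it blends donor load, dispersal, attachment and growth. The evidence is confined to one hydroponic Bacillus lineage, so other organisms need their own photographic check.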